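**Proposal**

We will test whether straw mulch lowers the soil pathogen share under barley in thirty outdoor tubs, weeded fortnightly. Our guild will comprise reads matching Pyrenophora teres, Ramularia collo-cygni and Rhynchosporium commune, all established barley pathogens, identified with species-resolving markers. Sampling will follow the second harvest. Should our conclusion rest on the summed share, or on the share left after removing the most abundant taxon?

**Review**

Use the sum. I did pause over it, because an aggregate can include contributions unrelated to the thing it supposedly measures. Sludge tests, for example, count all lost dissolved carbon as biodegraded, although some probably just sticks to solids.

In outdoor tubs, the corresponding danger is that one fungus, probably living on moss missed by weeding, supplies most of a treatment effect. That is why one normally checks hosts and reanalyses without it before proposing a mechanism.

For this to happen, however, the guild must admit parasites of other hosts. Each of your three species is known to attack barley, so the host question is already answered. Dominance alone is no reason to discard a taxon, and doing so could erase the response you want. Keep all three, compare the summed share between treatments, and report it as the relative abundance of these barley pathogens.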